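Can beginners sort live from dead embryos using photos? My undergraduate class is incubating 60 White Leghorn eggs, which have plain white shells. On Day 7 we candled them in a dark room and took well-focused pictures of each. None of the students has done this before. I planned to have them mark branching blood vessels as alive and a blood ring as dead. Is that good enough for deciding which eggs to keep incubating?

Go ahead with vessels and blood rings. That rule gets into trouble when beginners read photographs of pigmented or spotted eggs, where the shell can hide fine detail and living embryos get marked dead for showing no vessels. For those eggs, the sharpness of the air-cell border is the better-supported cue. Your shells are plain white, so a Day 7 vessel network should show clearly in a focused picture.

Ask students to mark an egg alive when red vessels branch outward from a dark embryo spot. They should mark it dead when they see a red ring or streak without an organized network. An egg that glows clear, with only a faint yolk shadow, is either infertile or died very early. Have them retake any badly exposed picture before scoring it.

Show the class a labeled example of each category first. Then have someone experienced candle the rejects directly before anything is thrown out. If an egg remains doubtful, return it to the incubator and look again in two or three days, by which time a living embryo will have grown noticeably.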